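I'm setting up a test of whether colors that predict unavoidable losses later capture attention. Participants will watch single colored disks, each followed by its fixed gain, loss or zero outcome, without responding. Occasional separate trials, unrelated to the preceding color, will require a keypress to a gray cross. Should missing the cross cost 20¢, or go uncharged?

Charging for misses makes me check whether success becomes a hidden reward. In color search, losing less for finding a target probably reinforces attention to it. That is why testing a costly color calls for probabilistic losses on hits and zero for misses, with hits equated and withholding checked.

For that trouble to arise, though, detecting the color must improve the payoff. Our disks take no response, their outcomes are fixed, and they say nothing about when a cross is coming. Noticing the loss color saves nobody a cent. The charge rewards only watching the screen, equally across colors, and I want that.

I'll charge the 20¢ for missed crosses and show each color equally often.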